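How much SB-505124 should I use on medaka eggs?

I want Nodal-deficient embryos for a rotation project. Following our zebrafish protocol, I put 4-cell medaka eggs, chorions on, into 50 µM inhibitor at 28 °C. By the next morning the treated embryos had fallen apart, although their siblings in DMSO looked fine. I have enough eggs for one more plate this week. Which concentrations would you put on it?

Most people would try a dilution series at the 4-cell stage, but that could cost you another plate. Medaka have been reported to disintegrate when treated before the blastula stage, so change your timing first. Grow them without drug to stages 10–11, about 6–8 hours after fertilization, and confirm that they are blastulae. Then add 7.5 µM and leave it in. Expect intact embryos with somite loss, severe central nervous system defects and often one eye. How early death depends on dose is unclear, so keep your DMSO siblings and count losses separately.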